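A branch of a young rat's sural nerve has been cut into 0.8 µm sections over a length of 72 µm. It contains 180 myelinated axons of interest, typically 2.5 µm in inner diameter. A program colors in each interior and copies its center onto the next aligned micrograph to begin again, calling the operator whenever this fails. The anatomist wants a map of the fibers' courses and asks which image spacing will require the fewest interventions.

Interventions arise when wandering, deformation or misalignment leaves a copied center outside its axon. For N axons over length L at spacing s, there are about NL/s transfers. If each fails with probability p(s), the total is C = NLp(s)/s. Doubling s therefore helps only if p less than doubles. Straight-tube geometry suggests that it will, but for irregular axons under about 4 µm, expect p to nearly triple and C to grow by about a third. The anatomist should thus trace every section. That magnitude is tentative, and counting total stops on a short stretch at both spacings will check it.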